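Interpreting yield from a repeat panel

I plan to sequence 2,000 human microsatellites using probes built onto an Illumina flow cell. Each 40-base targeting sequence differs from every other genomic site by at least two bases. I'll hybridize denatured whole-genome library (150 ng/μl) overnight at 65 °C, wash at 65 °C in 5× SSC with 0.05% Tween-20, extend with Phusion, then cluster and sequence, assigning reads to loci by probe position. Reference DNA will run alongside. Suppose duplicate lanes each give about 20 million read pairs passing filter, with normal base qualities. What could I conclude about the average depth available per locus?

A 40-base duplex in 5× SSC melts at roughly 80–90 °C, and two mismatches lower that by only about 5–10 °C. Near matches, and even shorter partial matches, can therefore survive your 65 °C wash. Phusion can extend any with an adequately paired probe end, and the resulting clusters give normal base qualities.

This matters because your targets total roughly 1 Mb, or 0.03% of the genome. Other fragments outnumber them about 3,000 to one, so even slight retention from such a concentrated library could dominate the lane. Identifying the probe does not establish what it captured, and the duplicate lanes and reference DNA share the problem.

You can therefore conclude only that 10,000 pairs per locus per lane is the ceiling on the average. Usable depth is likely to be much lower, and uneven. To measure it, align the genomic sequence beyond each probe and count pairs that match the intended locus and span the repeat. If that fraction is poor, try a lower-salt wash.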